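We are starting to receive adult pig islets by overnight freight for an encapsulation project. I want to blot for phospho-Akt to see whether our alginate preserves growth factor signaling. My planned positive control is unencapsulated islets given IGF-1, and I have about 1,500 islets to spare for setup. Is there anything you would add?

Add a control that also lowers mTOR activity. Shipped human islets, even from non-diabetic donors, often barely respond to insulin or IGF-1, partly because chronic mTOR/S6K1 feedback interrupts signaling below the receptor. Yours might behave similarly. Give 100 ng/mL IGF-1 together with MSDC-0160 (10, 20 or 50 µM) for 90 minutes, then measure phosphorylated Thr308 and Ser473 against total Akt. The human evidence is mixed and may not transfer to pigs, so run vehicle and both single treatments alongside. Keep the lowest effective dose, unless IGF-1 works consistently by itself.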